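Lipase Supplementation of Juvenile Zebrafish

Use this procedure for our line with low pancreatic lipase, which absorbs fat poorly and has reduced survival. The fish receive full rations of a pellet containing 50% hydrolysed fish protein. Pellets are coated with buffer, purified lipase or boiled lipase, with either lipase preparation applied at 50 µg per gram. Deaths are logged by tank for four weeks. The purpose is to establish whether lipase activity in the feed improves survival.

1. Keep the three standard groups, and expect boiled lipase to match buffer. Inactive enzyme can act as food when animals are starved of accessible protein, but these pellets supply plenty, so an additional protein control is unnecessary.

2. Choose tank numbers for the smallest worthwhile difference between active lipase and control, because no intermediate group is anticipated.

3. Assay both lipase coatings, since residual activity in the boiled one would mask a benefit.

4. Compare active with boiled lipase in a Cox model clustered by tank, because tankmates share conditions.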